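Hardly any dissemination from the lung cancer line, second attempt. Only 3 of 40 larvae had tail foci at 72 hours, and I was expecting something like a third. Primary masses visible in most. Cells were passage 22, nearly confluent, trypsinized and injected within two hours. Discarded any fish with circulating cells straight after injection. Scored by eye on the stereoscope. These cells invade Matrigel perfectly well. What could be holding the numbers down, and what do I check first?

Check the injection site first. Cells deposited inside the yolk make a visible mass but have poor access to vessels, however well they invade Matrigel. Look at a few larvae side on, and next time put 200 to 400 cells into the perivitelline space at 2 dpf. Keep excluding fish with immediate circulating cells.

Next comes undercounting, because a stereoscope easily misses single cells, especially once a dye has faded. If you still have the larvae, image the caudal haematopoietic tissue at 10x or 20x on a confocal or compound microscope. Extra foci would point to scoring.

Then consider temperature and cell condition. Hold larvae at about 34 °C, since 28 °C slows human cells. Use an earlier, mycoplasma-negative vial at 60 to 80% confluence, detach gently and inject within an hour. Passage 22 alone wouldn't worry me.

For the next run, include MDA-MB-231 as a positive control, aim for 40 larvae per group and score at 24 and 72 hours. If both lines fail, suspect technique or conditions. If only yours fails, inject it into the duct of Cuvier. Persistent tail foci would suggest it struggles to enter vessels, while disappearance suggests poor survival. That route is also your fallback, although it measures only extravasation and colonization. Unless the expected third came from this line under matching conditions, your rate may be real.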